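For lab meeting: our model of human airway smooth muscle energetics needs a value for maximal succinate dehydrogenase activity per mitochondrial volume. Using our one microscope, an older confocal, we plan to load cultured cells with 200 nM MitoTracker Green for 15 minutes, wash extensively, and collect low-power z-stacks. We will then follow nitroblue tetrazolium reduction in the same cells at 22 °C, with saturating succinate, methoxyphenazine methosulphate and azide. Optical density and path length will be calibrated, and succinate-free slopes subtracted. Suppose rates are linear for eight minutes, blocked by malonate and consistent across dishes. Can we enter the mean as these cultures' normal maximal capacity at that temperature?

We want a rate limited only by the enzyme, in cells that represent the untreated culture. Much of the chemistry is covered. Methoxyphenazine methosulphate carries electrons to the tetrazolium, azide stops their loss through cytochrome oxidase, and the blank and malonate block tie the signal to succinate dehydrogenase. Eight linear minutes argue against reagent depletion or optical saturation. With density and path length calibrated, the microscope's age matters little, and 22 °C is fine because we claim nothing about 37 °C.

Now let's follow the reagents to the enzyme. Quantitative tetrazolium histochemistry works in frozen sections, where freezing and cutting have opened the membranes. We are starting with living cells, and our plan lists no permeabilisation. Succinate is a dianion that crosses most plasma membranes poorly, so saturating the bath need not saturate the enzyme, and tetrazolium entry may be limiting too. Would our checks notice? Steady, slow entry would give a linear, succinate-dependent, malonate-sensitive rate that repeats across dishes. We could pass every test while measuring transport.

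A frozen section also reaches the assay without having been dyed and scanned. Our mitochondria will have concentrated a thiol-reactive dye, and the enzyme has a sensitive thiol near its active site. Washing cannot remove covalently bound dye, and low laser power limits only the light damage. We don't know that 200 nM inhibits the enzyme, but every dish gets the same exposure, so their agreement cannot exclude it.

Both effects would bias us low, with restricted access the likelier problem, so we shouldn't enter this mean as normal maximal capacity yet. Let's permeabilise after the z-stack, titrating digitonin until the rate plateaus. Under those conditions, we then compare rates per cell with undyed, unscanned sister dishes, which needs only transmitted light on the same microscope. If they agree, we enter the permeabilised rate per mitochondrial volume. If they differ, we take activity from the undyed cells and volume from their stained sisters.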